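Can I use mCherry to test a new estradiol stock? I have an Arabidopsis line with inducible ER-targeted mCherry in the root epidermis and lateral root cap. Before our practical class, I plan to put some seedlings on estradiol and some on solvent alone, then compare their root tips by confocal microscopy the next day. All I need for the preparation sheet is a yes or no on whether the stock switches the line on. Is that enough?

Yes, your comparison answers that question.

There is a situation in which this reporter needs more care. An estradiol-inducible ER-mCherry cassette in Arabidopsis roots gives a weak nuclear and cytoplasmic halo in cells next to those expressing it. Someone mapping the edge of the domain could count too many cells, and should use ER-targeted CFP and score clear ER signal. Your preparation sheet only asks whether induction happened. A halo around induced cells cannot change that answer, whatever its cause.

Here is how I would run it:

1. Take healthy seedlings of the same age from one seed batch, and divide them between two plates so that the groups are comparable.

2. Give one group 10 μM β-estradiol from the new stock. Give the other the same amount of solvent without estradiol.

3. Leave both under the same growth conditions for 24 hours.

4. Mount the roots gently and in the same way, since damaged tissue can fluoresce.

5. Using an induced root, choose mCherry settings that show the bright cells without saturating them. Then keep the laser power, gain, pinhole and detection window fixed.

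6. Image several roots from each plate at the same region and depth. Display all the images on the same intensity scale, because automatic contrast can make a blank control look bright.

7. Look for strong fluorescence in the epidermis and lateral root cap that is clearly above the solvent control. If the groups look alike and dark, repeat with a stock known to work, which will help separate a bad stock from a problem with the seedlings or imaging.

You need no second reporter and no inspection of dim neighboring cells. If the treated roots are clearly brighter, write yes on the sheet and use the stock for the class.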